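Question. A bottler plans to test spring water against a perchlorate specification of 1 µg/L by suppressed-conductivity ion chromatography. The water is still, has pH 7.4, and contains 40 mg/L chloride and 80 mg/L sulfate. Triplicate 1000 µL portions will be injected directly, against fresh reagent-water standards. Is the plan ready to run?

Model answer. Not yet, because the samples contain much that the standards lack. Such accompanying material often weakens a response, as when small solutes in blood plasma reduce its digestion by a protease.

Here the major anions form a large peak whose tail can distort perchlorate's, so a failing batch might pass. In tap water, large injections can read 30–50% low near 1 µg/L, and more so as volume rises or concentration falls. Laboratories' findings differ, so for this spring it is a suspicion to test.

Spike similar perchlorate-free water at 1 and 5 µg/L, inject 500, 700 and 1000 µL, and divide each response by that of an equal standard. Choose an adequately sensitive volume giving 85–115% recovery, and confirm results just under specification by mass spectrometry.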